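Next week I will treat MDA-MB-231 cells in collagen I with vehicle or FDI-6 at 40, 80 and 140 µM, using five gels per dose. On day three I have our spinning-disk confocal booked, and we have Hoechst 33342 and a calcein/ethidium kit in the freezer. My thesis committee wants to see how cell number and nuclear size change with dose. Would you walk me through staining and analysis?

Build the analysis around whole cells, and treat nuclear condition as a result. High-dose FDI-6 can leave roughly half of cells without visible Hoechst staining, even when few take up ethidium. Counting nuclei would lose those cells and count fragments as extras. The evidence is limited, so pilot your own line. Ordinary nuclear counting is adequate only if nearly every body shows one nucleus at every dose.

1. Incubate live gels in 2 µM calcein-AM and 4 µM ethidium homodimer-1 for 30 minutes, with 5 µg/mL Hoechst 33342 present for the final 8 minutes. Acquire stacks including transmitted light. Also image treated gels without dyes to reveal drug fluorescence.
2. Find bodies in the calcein channel without using nuclei as seeds. This matters most. Allow thin, protruding shapes, add ethidium-positive cells, and flag bodies apparent only in transmitted light.
3. Create one record per body. Where cells cannot be separated, report colony number and size instead, since nuclei will not tell you how many cells a colony holds.
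4. Segment Hoechst on its own. Base thresholds on background and depth-matched vehicle cells, and examine treated cells before choosing a debris cutoff, so small fragments survive.
5. Link each DNA piece to its body. Record the number of pieces, their combined size, and an intact, fragmented or undetectable label. Retain bodies with no signal, leaving nuclear size and shape blank.
6. Calculate each gel's total cells, fragmented fraction, and f, the number with undetectable nuclei divided by all cells. Show f with every nuclear size plot, because those sizes represent only 1 − f of the population.
7. Validate against blinded manual body counts at each dose. Search full stacks for out-of-plane nuclei, and check that vehicle f is close to zero.
8. Fix gels and apply another DNA dye or a lamin stain, since quenching, reduced uptake or efflux could hide DNA that remains.

In your thesis, avoid describing calcein-positive cells as able to divide, because this assay does not test that.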